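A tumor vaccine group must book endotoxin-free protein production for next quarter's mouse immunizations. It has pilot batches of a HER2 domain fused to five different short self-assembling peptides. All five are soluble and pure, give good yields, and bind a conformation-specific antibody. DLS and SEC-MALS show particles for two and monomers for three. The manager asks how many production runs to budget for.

The count depends on what sizing can exclude. For reversible assembly of n monomers M, [oligomer] = K[M]^n, where K is the association constant. Dilution therefore suppresses oligomers, whereas tissue crowding might raise K. That mechanism is unproven, but apparently monomeric fusions can be substantially more immunogenic than unfused antigen, so sizing eliminates none here.

Budget six runs, covering five fusions and the unfused domain, and immunize at matched dose and adjuvant. Slower receptor dissociation or longer lymph node retention may help set priorities, but check these tentative hints against titers.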